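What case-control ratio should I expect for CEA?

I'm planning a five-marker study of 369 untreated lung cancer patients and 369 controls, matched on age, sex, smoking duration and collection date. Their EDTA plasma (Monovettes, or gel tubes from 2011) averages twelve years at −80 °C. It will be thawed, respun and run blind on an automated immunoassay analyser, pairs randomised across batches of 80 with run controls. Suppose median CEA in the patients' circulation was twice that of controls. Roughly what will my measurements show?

You should measure a median CEA about twice as high in patients as in controls. With 369 pairs, sampling error might put the ratio at roughly 1.7 to 2.3, and the difference should be clearly significant. Individual values will still overlap considerably, with a long upper tail among the patients.

Twelve years in the freezer and a change of tube might make you wonder about drift, but to distort the ratio these would have to affect patients and controls differently. CEA is a robust glycoprotein that keeps well at −80 °C, and matching on collection date gives each pair the same storage time and, apart from any straddling the changeover, the same tube type. Even if both lost 10%, true medians of 4 and 2 ng/mL would read 3.6 and 1.8, leaving the ratio intact. Randomising pairs across batches likewise spreads calibration shifts over both groups, and the usual run-to-run variation of a few percent is tiny beside a doubling.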